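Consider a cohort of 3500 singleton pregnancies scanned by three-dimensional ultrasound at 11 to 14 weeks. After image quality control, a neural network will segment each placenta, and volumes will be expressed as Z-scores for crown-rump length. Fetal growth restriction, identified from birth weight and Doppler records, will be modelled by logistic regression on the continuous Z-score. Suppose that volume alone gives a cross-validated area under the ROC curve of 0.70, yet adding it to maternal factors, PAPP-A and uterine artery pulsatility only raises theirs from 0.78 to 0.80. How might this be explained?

I start with what logistic regression and ROC comparisons handle best: well-measured predictors with roughly linear effects on the log odds. A large gain from a new marker also requires that it bring fresh information. Does placental volume? PAPP-A comes from the trophoblast, so a small placenta tends to make less of it, while uterine artery pulsatility reflects the same early placentation. I would expect overlap.

I can size that roughly by treating the scores as normally distributed. Areas of 0.70 and 0.78 correspond to separations between affected and unaffected pregnancies of about 0.74 and 1.09 standard deviations. Independent signals combine as the root of their summed squares, giving 1.32, or an area of about 0.82 to 0.83. So even wholly independent information would add only four or five points. A correlation of around 0.25 between volume and the existing score, which is biologically very plausible, brings that down to 0.80.

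Could the linear term be hiding more? If risk rose only below some volume threshold, a straight line would misjudge risk in the smallest placentas. However, the ROC area depends on ranking, so any monotonic curve leaves the result for volume alone unchanged. Shape matters somewhat in the combined model, but it would take a sharp bend to lose much discrimination, and growth restriction, with its mixed causes, more likely has a smooth gradient. A spline would check calibration, though I would expect little change in the area.

I would therefore explain the result by shared information and the ordinary diminishing returns of the ROC scale. Volume is a real, moderate predictor, part of whose signal is already captured by PAPP-A and Doppler, and 0.78 to 0.80 is about what I would expect. Whether that earns it a place in screening depends on the extra cases detected at a fixed false-positive rate.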